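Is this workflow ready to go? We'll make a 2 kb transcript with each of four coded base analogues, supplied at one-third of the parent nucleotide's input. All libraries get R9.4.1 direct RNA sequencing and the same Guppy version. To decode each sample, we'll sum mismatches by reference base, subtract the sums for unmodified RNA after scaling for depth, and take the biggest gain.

Best answer: Software differences between runs are the usual worry, but you've fixed the Guppy version. My concern is the contest among four categories that aren't equally robust or independently measured. Where each measurement spans several neighbours, the frailest category can win whichever one was disturbed.

On this platform the frailest is uridine. It gains most with pseudouridine, but also with biotinylated cytidine, probably because that spoils adjacent U calls. You could decode both as U analogues, while a methylated adenosine would barely register. Your subtraction leaves the problem intact, because the added errors really are at U.

Change the decoding before you start. Include several independent unmodified preparations, and subtract their error rate separately at each position. Let their disagreement set your noise floor and coverage limit. Rank the sites, then tally bases in the upper and lower 5%, about 100 each. Assign a parent base only if it is overrepresented at the top compared with both the bottom and the full sequence.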